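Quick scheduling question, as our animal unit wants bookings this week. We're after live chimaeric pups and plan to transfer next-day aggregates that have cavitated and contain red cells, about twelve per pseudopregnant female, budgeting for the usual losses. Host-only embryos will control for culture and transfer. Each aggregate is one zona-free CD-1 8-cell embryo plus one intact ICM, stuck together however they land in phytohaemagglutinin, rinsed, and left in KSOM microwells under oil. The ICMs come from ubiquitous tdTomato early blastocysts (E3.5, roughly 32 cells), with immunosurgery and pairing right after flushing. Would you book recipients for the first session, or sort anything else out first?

An ICM freed from a 32-cell blastocyst is still fairly plastic. Once its trophectoderm has been lysed, its outermost cells find themselves exposed and may polarise and begin making trophectoderm again. Pairing immediately gives them little time alone, and the neighbouring 8-cell embryo is about to compact, so the two should usually adhere and integrate. Some red cells may end up in the outer layer, and some aggregates may incorporate the ICM poorly.

That would matter if the aim were to prove that ICM cells never form trophoblast, or to obtain pups derived wholly from the donor. For live chimaeras, it is enough that some donor cells reach the epiblast. An intact early ICM supplies a good number of competent cells, and a roughly one-day age difference is compatible with their contributing. Controlling the orientation of each pair would add handling for little benefit.

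The other steps present ordinary hazards. Phytohaemagglutinin is rinsed away, microwells keep the partners together and prevent separate aggregates from fusing, and KSOM under oil supports overnight development. Blastocysts do not need a zona for uterine transfer. The next morning, cavitation and red cells will not guarantee epiblast contribution, so some pups may be non-chimaeric. That reduces yield without misleading anyone, because ubiquitous tdTomato allows the pups to be scored directly.

Twelve embryos per female is a reasonable load, and losses are already budgeted. Host-only embryos will help distinguish a general culture or transfer problem from one specific to the aggregates. A culture-only pilot would mostly repeat the selection already planned for transfer day, and could not show whether live chimaeras result. It would also consume donors and a session while discarding usable embryos.

Nothing here needs sorting out first. Book recipients for the first session, including those for the host-only controls, timed as usual to be 2.5 days post coitum on the day of uterine transfer, and proceed as planned.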